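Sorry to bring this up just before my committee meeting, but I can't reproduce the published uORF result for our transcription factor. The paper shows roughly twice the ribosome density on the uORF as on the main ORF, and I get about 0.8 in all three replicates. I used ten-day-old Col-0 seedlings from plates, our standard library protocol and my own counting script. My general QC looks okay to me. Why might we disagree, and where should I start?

My best bet is that you and the authors are calculating different things. Three agreeing replicates make noise unlikely, and counting choices can easily move a short uORF's density 2.5-fold. Start by running their raw reads through your pipeline, which should take about a day. If you get about 0.8, the difference is analysis. If you get about 2, it lies in the libraries or plants.

On the analysis side, check which read lengths they kept, whether they included start and stop peaks, which can dominate a short uORF, and whether they counted P-sites or any overlapping read. Confirm that you use the same isoform and uORF coordinates, divide each count by its own region's length, and treat overlapping ORFs and multimappers alike. Test your script by counting this gene by hand in IGV, watching for strand errors and introns included in the length. If their reads aren't available, try these variations on yours and ask the authors for their coordinates and code.

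Library preparation comes next. Cycloheximide pretreatment can inflate uORF signal, while size selection and ligation bias can change a single dominant peak, all without spoiling general QC. A 27 to 36 nt gel cut also discards the 21 to 25 nt footprints of ribosomes with a vacant A-site. These can be enriched near starts and possibly stops, so losing them may undercount a short uORF. Their share varies between labs and the effect may be slight, so if the authors kept them, restrict their reads to your size window and see whether the ratio falls. Compare leader-to-CDS ratios across all genes in both datasets. A global shift suggests protocol, and if one position explains the gap, report the ratio with and without it.

If the difference is specific to your gene and spread across the uORF at matched read lengths, consider biology. Compare sucrose in the medium, light, harvest time and tissue, and check RNA-seq coverage for a downstream transcription start that omits the uORF. Only then would I grow three replicates under their conditions alongside yours, cutting about 20 to 38 nt to measure both footprint classes.

For the committee, one slide with both coverage tracks, their size windows and the ratios calculated the same way is enough, or just your replicates and this plan if time is short. If your uORF reads are in frame, you have reproduced its translation, and only the magnitude differs. A ratio of 0.8 is still compatible with strong repression, which a uORF start codon mutant reporter would test directly.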